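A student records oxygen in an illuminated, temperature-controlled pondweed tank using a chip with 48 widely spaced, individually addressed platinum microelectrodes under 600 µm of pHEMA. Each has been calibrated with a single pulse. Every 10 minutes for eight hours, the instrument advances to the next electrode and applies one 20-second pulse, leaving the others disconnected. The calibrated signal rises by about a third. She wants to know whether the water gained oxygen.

Question 1. When can the act of measuring produce a rise with sensors like these?

It can do so when the same electrode is pulsed many times beneath thick pHEMA. A tentative rule is a gain of 0.1% per pulse, so hundreds of readings can add tens of percent even with time for oxygen replenishment. Such runs need a cap on pulses, checked at constant oxygen.

Question 2. Does that concern apply to her record?

It does not, because the instrument moves to a new electrode for every point. Although the chip produces 48 readings, each electrode experiences just one calibration pulse and one measurement pulse. None builds up a history of repeated pulsing, and slowing the schedule would leave that count unchanged.

Question 3. How should she analyse the data?

She should plot the calibrated concentrations against time and report that oxygen rose by about a third, with the usual closing calibration check. She needs no adjustment for pulsing. She should mention that the gel makes the record lag behind the water by some tens of minutes.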